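A histologist staining thawed, unfixed human brain would expect warmth to help, since the Golgi-Cox metal salts need weeks to soak in. Yet warm tissue digests itself, probably before the stain arrives, and few neurons appear. Staining in ice water saves many more. Any unstabilised specimen may go on changing until it is measured.

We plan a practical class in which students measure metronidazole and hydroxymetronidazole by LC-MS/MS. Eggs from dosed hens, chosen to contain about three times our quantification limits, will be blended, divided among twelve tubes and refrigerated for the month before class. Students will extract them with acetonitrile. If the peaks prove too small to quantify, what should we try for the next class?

Here too, untreated material faces a long wait.

| | Brain | Egg |
|---|---|---|
| Wanted | Neuron shapes | Both residues |
| Wait | Staining | Month before class |
| Misleading appearance | Few neurons | Poor extraction |
| Cause | Self-digestion | Unknown |

Students could therefore be blamed for missing residues that had already gone. The remedies differ, because chilling helps the brain but is insufficient for egg.

A month at 4 °C removes roughly 60% of metronidazole and 75% of hydroxymetronidazole, leaving these tubes near or below the limits. Blend new eggs on arrival, assay a portion, and freeze single-use tubes at −20 °C, where both compounds last a month. If you must refrigerate, use solid-phase extraction with concentration, and calibrate within its validated range from below a quarter of the starting level to above that starting level.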